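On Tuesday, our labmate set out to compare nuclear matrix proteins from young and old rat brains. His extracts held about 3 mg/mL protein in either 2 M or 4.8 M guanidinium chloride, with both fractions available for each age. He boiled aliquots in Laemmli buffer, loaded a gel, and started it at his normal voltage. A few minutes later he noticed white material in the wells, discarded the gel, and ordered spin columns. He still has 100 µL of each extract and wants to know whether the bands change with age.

White deposits form when guanidinium from an extraction meets dodecyl sulfate from the gel buffers. They look ruinous, but sufficient protein can still reach the gel, probably by migrating in early. Discarding the run was premature. What it lacked was uniform salt and a pause to clear the wells.

For the repeat, he should set every extract to 3 M, adding 20 µL of 8 M stock to each 2 M tube and 60 µL of water to each 4.8 M tube. After recalculating loads, he should boil 16 µL portions with 4 µL of 5× Laemmli buffer and load at once.

Timing matters most. The gel stays at 80 V until the deposit has developed and the dye has crossed into the stacking gel. He then shuts off the power, pipettes the wells clean, replaces the gel compartment's running buffer, and completes the separation for Coomassie staining.

Experience with this procedure is narrow, so distant control lanes of known proteins, with and without guidaninium, are worthwhile. Ethanol precipitation remains the fallback if distortion persists.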